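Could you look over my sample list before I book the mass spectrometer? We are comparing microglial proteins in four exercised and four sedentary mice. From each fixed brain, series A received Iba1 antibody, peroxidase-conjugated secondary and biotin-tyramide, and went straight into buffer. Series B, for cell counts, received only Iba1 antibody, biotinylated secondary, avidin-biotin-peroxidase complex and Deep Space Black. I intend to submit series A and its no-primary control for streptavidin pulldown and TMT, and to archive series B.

Your list is right as it stands.

I would question leaving out black sections if they had first been biotinylated with tyramide like the rest and then developed to check that reaction. Tissue of that kind can generally still be enriched after hot SDS extraction, so shelving it sacrifices a good replicate. Series B, though, never received tyramide. Its added biotin is on the detection reagents, and the microglial proteins were never tagged. Use it for counting and archive it.

For series A and the control, sonicate each sample separately in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, and hold it at 99 °C for an hour. Spin out debris, take equal amounts of protein, then reduce and alkylate. Bring the SDS down to 2% for the pulldown, wash, digest on the beads, and allocate TMT channels at random.

Run your routine quality checks and test exercised against sedentary mice, treating each animal as one observation. Nothing you submit was stained, so the model needs no term for it.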